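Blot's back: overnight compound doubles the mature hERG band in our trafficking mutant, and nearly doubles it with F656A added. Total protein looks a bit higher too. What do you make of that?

My read is that you haven't yet shown rescue through the pore site. With total protein up too, the likeliest explanation is more hERG overall, or simply more lysate loaded. Twofold and nearly twofold are indistinguishable on one blot.

First, quantify the 155 and 135 kDa bands on an unsaturated exposure, normalize to a total protein stain, and calculate mature over mature plus immature. If you meant the whole lane is higher and normalization removes the effect, it's loading or cell number. If both hERG bands rise together, suspect increased expression or slower degradation. If the mature fraction rises, that supports real rescue, which can itself raise total hERG a little.

Real rescue in F656A could mean either residual binding or another mechanism. The mutation weakens binding of many blockers, but a high dose can overcome that, and some compounds depend little on F656.

Next, split one transfection per construct across vehicle and four or five concentrations spanning about a hundredfold, with three independent repeats. Include 5 to 10 µM E-4031, if your mutant responds to it, and a 27 °C dish to check that the double mutant is rescuable. A rightward shift with F656A supports pore binding. Overlapping curves point elsewhere, provided F656A actually weakens acute block by your compound. Confirm surface delivery by biotinylation or tail currents after thorough washout.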